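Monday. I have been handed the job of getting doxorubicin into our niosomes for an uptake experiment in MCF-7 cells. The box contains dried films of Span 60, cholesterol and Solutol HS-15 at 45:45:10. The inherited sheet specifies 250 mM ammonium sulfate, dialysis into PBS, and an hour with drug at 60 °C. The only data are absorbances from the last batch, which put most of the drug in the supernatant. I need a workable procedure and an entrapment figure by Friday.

This sheet looks written for rigid liposomes, which need heat to let drug in. Our membrane admits it at room temperature, and heating seems to empty the gradient that should hold it there. My first change is to drop the hot incubation.

My second is the outside buffer. I can expect roughly twice the entrapment with pH 9 Tris as with PBS. The uncharged, permeable fraction is about 1/(1 + 10^(pKa − pH)), so a pKa near 8.2 gives 14% at pH 7.4 and 86% at pH 9. That is a likely explanation, although I cannot exclude an effect of Tris itself.

1. I will make new films at 55:35:10 by moles, since less cholesterol should help modestly.
2. I will hydrate in 120 mM ammonium sulfate, as extra salt may only enlarge the vesicles.
3. I will sonicate and extrude while they are empty, so sizing cannot spill drug.
4. Just before loading, I will exchange into 0.1 M Tris, pH 9.0.
5. I will add 0.3 mL of 1 mg/mL doxorubicin in saline to 2.7 mL of vesicles containing about 3 mg of membrane. That ratio is only a starting point.
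6. I will leave the tube unstirred in a dark drawer and sample at 15, 30 and 60 minutes, in case uptake peaks early.
7. I will save part of each sample and promptly pellet the remainder at 4 °C. After diluting suspension and supernatant equally in 1:1 isopropanol and Tris, I will read at 482 nm against matched standards. Entrapment is 100 × (1 − supernatant/total).

I expect around half to two-thirds, so free drug must come out before the cells see it. Vesicles with Tris on both sides will reveal uptake without a gradient, which could be a third of the dose. A vesicle-free spin and total drug readings before and after will catch alkaline precipitation or degradation. Support for these conditions is thin, so I will run one heated tube alongside.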